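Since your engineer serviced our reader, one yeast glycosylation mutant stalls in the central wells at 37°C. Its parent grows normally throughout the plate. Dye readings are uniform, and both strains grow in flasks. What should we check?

The centre of the plate is probably running slightly hot. Glycosylation mutants are often temperature sensitive, and ordinary dye readings only test the optics.

1. Measure central and edge wells with a fine thermocouple after an hour at 37°C, and compare with your flasks. One extra degree can matter.
2. Rerun at 35°C and 30°C with the strains in alternating wells. Central recovery supports overheating.
3. Grow an identically sealed plate in a 37°C shaking incubator. If that stalls too, suspect aeration and try less volume or a breathable seal.
4. Check whether the service reset the shaking or lid heating settings.

If the centre is hot, send us the temperatures and plate map so we can check the heater calibration. Meanwhile, lower the setpoint by the measured excess.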